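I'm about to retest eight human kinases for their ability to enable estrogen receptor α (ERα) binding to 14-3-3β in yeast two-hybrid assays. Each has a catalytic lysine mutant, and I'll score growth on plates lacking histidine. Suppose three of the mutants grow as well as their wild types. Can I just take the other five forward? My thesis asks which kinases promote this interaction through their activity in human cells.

The customary filter would remove those three, and its flaw is that it treats a yeast reporter as a verdict on human cells. With your very protein pair, it throws out PAK5. The dead form supports growth, but in HEK293 cells overexpressed wild-type PAK5 increases ERα phosphorylation and recovery by 14-3-3β, and the dead form does not. PAK5 binds 14-3-3β, so it probably tethers the partners in yeast.

Start with whichever of the five show no detectable 14-3-3β binding, and list the three as open cases if their growth is reproducible. You can then classify all eight this way:

1. Transfect HEK293 cells with ERα plus wild-type kinase, mutant kinase or empty vector, matching the kinase levels.
2. Immunoprecipitate ERα and normalize its phosphoprotein staining to its total protein staining.
3. Use a separate portion of each lysate to measure ERα captured on immobilized recombinant 14-3-3β.

An increase specific to the wild type won't prove that it phosphorylates ERα directly. It does identify a candidate, so advance any of the eight that show one.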